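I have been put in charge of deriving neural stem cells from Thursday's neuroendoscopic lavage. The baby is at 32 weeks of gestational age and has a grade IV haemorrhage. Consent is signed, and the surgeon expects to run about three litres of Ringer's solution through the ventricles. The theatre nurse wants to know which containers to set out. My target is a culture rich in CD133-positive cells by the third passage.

My instinct is to ask for big bottles, since flushing sounds as though it should loosen fresh cells. But washings tend to give cultures with under half the CD133 proportion of those from the original bloody CSF, and I cannot count on three passages to repair that. Perhaps the shed cells are already sitting in the ventricle and come out first, though that is unproven.

So the decisive moment is in theatre. I need a 50 mL syringe on the outflow channel, drawn gently before the Ringer's is opened, then capped and marked "first draw". I will speak to the surgeon beforehand.

That syringe gets its own spin, promptly, at 370 × g for 10 minutes. The pellet goes onto poly-L-ornithine/laminin in our N2/B27 medium with EGF and FGF2 at 20 ng/mL each, LIF at 10 ng/mL and heparin at 2 µg/mL. I will feed it by Saturday. However small the sample looks, I will not top it up with washings.

The evidence is slim, so I will grow some washings separately and compare CD133 at passage 3.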